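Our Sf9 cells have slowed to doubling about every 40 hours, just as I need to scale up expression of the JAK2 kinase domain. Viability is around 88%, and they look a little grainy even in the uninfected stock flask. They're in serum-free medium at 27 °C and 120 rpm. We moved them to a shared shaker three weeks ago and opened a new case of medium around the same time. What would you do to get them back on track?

I'd thaw an early-passage vial today and grow it away from the shared shaker, in the old medium lot if you can find some. Your current cells are unlikely to express well.

My first suspect is stray baculovirus, given the graininess and shared equipment. Compare cell diameter with your records, since swelling by 2 µm or more with enlarged nuclei suggests infection. Confirm with gp64 staining or PCR, or by adding filtered supernatant to healthy cells. If positive, discard the stock and its medium bottle, clean the shaker and hood, and always handle stocks before virus.

Next is the shaker itself, as crowded or unrefrigerated units can run warm. Log the temperature in a water flask overnight, aiming for 27 to 28 °C. A smaller orbit also reduces aeration, so use vented flasks no more than a third full, at about 130 to 140 rpm on a 25 mm orbit.

The medium comes third. Compare both lots in both locations for two passages, using healthy cells, and replace the lot if the slowdown follows it. If nothing explains it, test for mycoplasma.

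Seed at about 0.8 million cells/mL and split by 4 million. Scale up once they double in 24 to 30 hours at over 95% viability. A thaw needs about two weeks, so a healthy culture from a neighbour is your quickest route to JAK2.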